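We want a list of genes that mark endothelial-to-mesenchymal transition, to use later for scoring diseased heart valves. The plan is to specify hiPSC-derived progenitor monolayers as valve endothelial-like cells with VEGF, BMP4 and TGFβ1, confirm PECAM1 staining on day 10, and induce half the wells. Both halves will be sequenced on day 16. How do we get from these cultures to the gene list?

Such monolayers can look endothelial on day 10 yet become mesenchymal, uninduced, by day 16. Each fold change is induced expression divided by control expression. Drifting controls therefore push that ratio towards one, and transition genes drop off your list.

It follows that controls must qualify at harvest. Labs get differing results, so compare uninduced day-16 wells with day-10 and induced wells for PECAM1, NFATC1 and ACTA2. Unless your established recipe holds its markers, specify progenitors (Wnt3a/BMP4, then FGF2/BMP4) in E6 with 100 ng/mL VEGF alone, keep controls there, and sequence batches that stay endothelial.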